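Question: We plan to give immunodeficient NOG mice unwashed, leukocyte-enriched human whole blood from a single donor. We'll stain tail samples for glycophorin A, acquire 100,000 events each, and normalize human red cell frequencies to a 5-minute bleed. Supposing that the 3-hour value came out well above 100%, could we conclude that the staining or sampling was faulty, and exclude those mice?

Best answer: Your ceiling of 100% assumes that nothing happened before you first looked. Fast events can be over by then, leaving a misleading picture. In vaccinated monkeys, for example, a negative test for virus months after challenge can pass for complete protection, although some animals were probably infected and suppressed the virus in the meantime.

Your blind interval is only minutes long, but it determines your denominator. If cells leave the blood during it and later return, perfectly good measurements will exceed 100%, and you'd be discarding the mice with the strongest return.

In NSG mice, human cells are already partly out of circulation at 5 minutes, probably held in tissues. With your product, that baseline falls in the trough, so normalized red cells tend to rise above 100% over 2–4 hours rather than dip and recover. For NOG mice this is a suspicion, so keep the animals in and test it. Mix about 20 µl of washed fluorescent mouse red cells into the dose, sample a pilot densely from 1 minute, and divide each human-to-tracer ratio by the injected one. A real return should show human cells falling and then rising while the tracer holds steady.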